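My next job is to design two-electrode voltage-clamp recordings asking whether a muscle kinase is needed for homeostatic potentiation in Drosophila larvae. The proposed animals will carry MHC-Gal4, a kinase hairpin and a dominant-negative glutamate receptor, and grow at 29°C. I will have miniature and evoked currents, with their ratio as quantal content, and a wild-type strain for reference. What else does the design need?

I need a driver baseline. In potential recordings from muscle 6 at 0.5 mM calcium, MHC-Gal4 alone gives smaller miniatures and higher quantal content, by about a third at 25°C and half at 30°C. I should measure the offset in currents myself, so I'll rear heterozygous driver larvae with a neutral hairpin alongside wild type and transgene-only controls.

I'll test the knockdown against the driver without also demanding a difference from wild type, because failed compensation can land on wild-type quantal content. I need both amplitudes. Smaller miniatures with an unchanged evoked current would mean full compensation. Unchanged miniatures with lower quantal content could mean lost compensation or reduced baseline release.

The incubator matters too. With this receptor, compensation is already partial at 29°C, costing about a third of the evoked potential. I'll use 25°C if expression suffices, and retest any warm failures there, verifying knockdown because cooling weakens Gal4.

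I'll blame the kinase only if the defect holds against the driver while the receptor-only group compensates at the same temperature.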